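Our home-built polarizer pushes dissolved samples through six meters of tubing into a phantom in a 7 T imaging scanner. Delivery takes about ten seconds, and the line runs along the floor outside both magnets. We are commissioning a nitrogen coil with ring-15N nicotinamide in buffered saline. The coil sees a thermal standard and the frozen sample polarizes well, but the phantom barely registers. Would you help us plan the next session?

Change the solvent first. Your tubing crosses low field just as a hand-carried sample does, and neutral nicotinamide's ring nitrogen relaxes there within seconds, leaving only a few percent at best.

Load ordinary water containing 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, set to pH 13. Check that the wetted parts tolerate hot alkali, and keep base out of the concentrate to prevent hydrolysis. Confirm pH 12–13 at the outlet, then image without neutralizing, centered near 300 ppm.

Do not settle for pH 8 because the pKa is 3.35. The lifetime continues to increase up to strongly alkaline conditions, where magnets along the line and protective additives should be unnecessary. Skip D2O, which cannot save neutral delivery and performs worse in base.

The evidence comes mainly from one polarizer, and reports from elsewhere are mixed. Test your system by delivering at pH 7, 9 and 13 with equal timing, and comparing the first spectrum from each.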